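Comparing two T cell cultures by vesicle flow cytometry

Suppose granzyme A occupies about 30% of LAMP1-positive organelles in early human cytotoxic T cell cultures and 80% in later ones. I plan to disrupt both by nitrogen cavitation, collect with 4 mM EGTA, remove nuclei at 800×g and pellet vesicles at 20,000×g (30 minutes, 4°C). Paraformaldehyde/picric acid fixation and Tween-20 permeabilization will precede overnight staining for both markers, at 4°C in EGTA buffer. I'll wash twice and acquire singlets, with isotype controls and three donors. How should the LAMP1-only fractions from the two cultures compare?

The important detail is the 4 mM EGTA at collection. Disruption can release calcium, and calcium-triggered fusion of lysosomes with lytic granules would turn LAMP1-only organelles into double positives. To erase the difference, though, fusion would have to consume most of the granzyme-free organelles in the early sample.

These conditions make that very unlikely. EGTA holds free calcium far below the level that triggers fusion, disruption dilutes the ATP and cytosolic factors that support it, and the cold suppresses membrane merging. Pelleting brings vesicles together, but contact alone does not fuse them. They are fixed before the long staining step, and singlet gating reduces any contribution from clumps.

The early cultures should therefore show a much larger LAMP1-only fraction: about 70% of LAMP1-positive events, compared with about 20% in the later cultures. That is a difference of roughly 3.5-fold, or 50 percentage points. The exact values will vary somewhat with donor and gate placement, but the decline should be clear in each donor's pair of cultures.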